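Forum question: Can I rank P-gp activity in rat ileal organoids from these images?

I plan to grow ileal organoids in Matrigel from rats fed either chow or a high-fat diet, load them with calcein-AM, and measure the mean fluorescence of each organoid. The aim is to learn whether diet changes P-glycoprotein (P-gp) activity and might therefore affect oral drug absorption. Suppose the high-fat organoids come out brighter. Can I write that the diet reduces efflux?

Best answer: No, those images would not tell you even the direction of a P-gp difference.

The known warning comes from mouse colon. Organoids from mice colonized with human gut microbes look brighter with calcein-AM than those from germ-free mice, which would usually mean less P-gp activity. Yet colon tissue from the colonized mice has more P-gp. Whether that mismatch extends to rat ileum or to diet isn't established, so don't assume your comparison is safe. Work through it this way.

1. Ask whether the groups could activate the dye differently. Calcein-AM fluoresces only after esterases cleave it, so your signal depends on loading and hydrolysis as well as pumping. With groups whose metabolism may differ, you cannot take equal activation for granted.

2. Consider which way the pump faces. Conventional Matrigel organoids are usually apical-in, with P-gp facing a closed lumen. It pumps into the object you are measuring, so more pumping need not lower the mean fluorescence.

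3. Image both diet groups with and without a saturating dose of a selective P-gp inhibitor, keeping the settings identical. Compare the gap between diets in the two conditions. If it persists under inhibition, something besides P-gp contributes. Merely seeing both groups brighten does not validate the comparison.

4. If you need a functional answer, one starting point, to be adjusted for your cells, is to grow organoid-derived monolayers and measure transport of rhodamine 123, which needs no activation. Run it with and without inhibitor and compare the inhibitor-sensitive part.

5. Don't fill the hole with tissue staining or transcripts, because expression alone does not show activity.

If you stop at whole-organoid images, write that the high-fat organoids were brighter, explain that the assay cannot separate hydrolysis from efflux, and list the effect of diet on P-gp activity as unknown.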